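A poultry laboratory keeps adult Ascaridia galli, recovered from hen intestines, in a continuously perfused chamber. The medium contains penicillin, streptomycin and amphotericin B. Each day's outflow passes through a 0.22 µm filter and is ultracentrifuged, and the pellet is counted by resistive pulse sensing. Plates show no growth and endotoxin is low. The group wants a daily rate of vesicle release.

Put ciprofloxacin in both the washes and the perfusate, and assay each day's outflow for mycoplasma. The reason follows from what produces a pulse:

Count = worm vesicles + other debris + medium background + mycoplasma.

A worm-free chamber estimates background, but cannot reveal organisms that arrive with worms. Their contribution is:

Mycoplasma counted = number surviving washing × net growth × fraction recovered and detected.

Penicillin has no wall to attack, streptomycin is often tolerated and amphotericin B targets fungi, so growth remains possible. Recovery cannot be assumed to be zero, because mycoplasma can squeeze through filters and pellet with vesicles. Routine plates and endotoxin assays miss it, leaving nothing to subtract.

The first two factors must therefore be reduced. Add 10 µg/mL ciprofloxacin to the existing drugs for four 15-minute and three one-hour warm saline washes, then perfuse with 5 µg/mL throughout. Accept only collections negative by both mycoplasma PCR and plating.

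These doses come from limited Ascaris experience. First compare treated and untreated chambers for mycoplasma, motility and vesicle activity.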